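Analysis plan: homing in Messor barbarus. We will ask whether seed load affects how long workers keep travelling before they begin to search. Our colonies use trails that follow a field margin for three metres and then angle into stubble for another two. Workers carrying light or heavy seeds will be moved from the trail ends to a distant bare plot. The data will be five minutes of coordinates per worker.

An ant taken from a bent trail may turn onto its next leg's bearing even without scent or familiar scenery, so timing search from that turn can cut travel short. We will therefore test post-turn headings for clustering (Rayleigh Z = nr², with n ants and mean resultant length r). Clustered segments whose mean's 95% confidence interval includes the margin's homeward bearing will count as travel, even when turns come only halfway to the corner. Scattered segments will provisionally count as search. Evidence comes from one other species, so we will check each colony separately.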